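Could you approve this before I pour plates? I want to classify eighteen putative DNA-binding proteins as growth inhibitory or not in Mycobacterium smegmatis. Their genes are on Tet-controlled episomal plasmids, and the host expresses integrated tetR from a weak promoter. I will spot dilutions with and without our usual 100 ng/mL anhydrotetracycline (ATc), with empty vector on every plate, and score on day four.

Toxicity of ATc itself is the usual worry, but your empty vector covers that. My concern is that one habitual setting decides every negative, although targets differ in how much input they need before anything shows. The yeast membrane tether CORVET, for instance, seems inactive on vesicles designed for a less demanding relative, and needs much more of one lipid.

Likewise, any of your proteins that inhibits only at high abundance could be classed as harmless. ATc need not abolish repression, even at higher doses and with weakly expressed TetR.

Please add a transformation of all eighteen into cells lacking TetR, using equal DNA amounts, with empty vector, a known inhibitor and no DNA. Check the same preparations in your uninduced host. Inhibitors should fall to a thousandth of the empty-vector yield or less. Start with a cutoff of one hundredth, and count a reproducible positive in either assay.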